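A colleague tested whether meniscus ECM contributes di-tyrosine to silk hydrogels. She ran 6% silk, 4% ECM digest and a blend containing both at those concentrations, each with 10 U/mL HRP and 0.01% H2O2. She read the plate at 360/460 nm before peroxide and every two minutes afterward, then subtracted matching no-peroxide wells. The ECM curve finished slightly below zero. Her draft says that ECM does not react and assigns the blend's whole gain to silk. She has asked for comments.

ECM's native fluorescence can drop during roughly the first ten minutes of the HRP reaction, more steeply with more peroxide. Wells without peroxide miss this loss, so a negative endpoint can conceal a later rise. The draft's conclusion does not yet follow.

She should return to the raw ECM traces, average them and find the time of the trough, tmin. Its timing has been little studied, so her own data must decide. Each ECM well then becomes E(t) = F(t) − F(tmin) from that point forward, with the loss D = F(0) − F(tmin) listed separately. A rise would be consistent with crosslinking, although it would not demonstrate a gel.

Next, she should subtract starting values from silk and blend to obtain S(t) and B(t), and show B(t) against S(t) + E(t). An excess could reflect silk-ECM bonds or silk protecting the background, which fluorescence cannot tell apart. If raising the blend's plateau by D changes the verdict, she should leave it open. Her next plate should also include ECM without HRP to measure drift.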